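When does a correction create a difference? Lipid analysts divide the signalling lipid PIP2 by its precursor, PI, to allow for cell number. Yet suppressing the enzymes that make PIP2 can also lower PI, for unknown reasons, so the ratio rises above its proper value and conceals a loss.

Splicing analysts subtract a gene's expression change from that of each segment, or exon. One pairing of algorithms exaggerates the gene's change, probably by favouring bright probes, so exons in rising genes look skipped. In both cases, the reference moves in a way the arithmetic does not allow for.

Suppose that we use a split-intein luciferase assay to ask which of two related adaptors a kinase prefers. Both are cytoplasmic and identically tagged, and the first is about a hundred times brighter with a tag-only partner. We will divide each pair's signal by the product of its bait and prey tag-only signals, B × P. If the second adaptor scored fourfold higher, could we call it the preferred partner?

This comparison spans very different denominators, so any mismatch between reference and background will pass for biology. B × P corresponds to PI or the gene estimate, and the apparent preference to the skipped exon. The direction must be measured, but in this assay background can rise as roughly the two-thirds power of B × P. Division then penalises a hundredfold larger product about fourfold, enough to explain the whole result.

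We therefore could not claim a preference. Here the reference can be kept, provided that its overcorrection is removed. Measure dozens of presumed non-interacting pairs in the same experiment, spanning both products. Fit their signals, S, to log S = α + β·log(B × P), and compare the adaptors by their distances above that line.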